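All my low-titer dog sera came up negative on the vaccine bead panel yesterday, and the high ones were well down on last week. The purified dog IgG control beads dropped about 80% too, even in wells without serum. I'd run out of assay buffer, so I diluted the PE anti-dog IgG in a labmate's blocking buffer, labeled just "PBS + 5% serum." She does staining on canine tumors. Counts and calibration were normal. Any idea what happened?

My best bet is that her buffer contains normal dog serum, a common Fc block for canine samples. At 5%, it would supply a large excess of free dog IgG, which soaks up your PE anti-dog IgG before it reaches the beads. That explains why the IgG control beads fell even without sample, and why the weak sera disappeared first.

Ask her which species it is. To confirm, incubate IgG control beads for 30 minutes with your usual detector concentration in either her buffer or fresh assay buffer, then wash and read. PBS with 1% BSA and 0.05% Tween 20 is a good stand-in if you're still out. Recovery in fresh buffer pins it on her diluent. If her serum is from another species, your detector may be cross-reacting with that IgG, and the fix is the same.

If both stay low, suspect a dilution error or conjugate damaged by light or freezing, and try a new vial.

Discard the diluted detector and rerun the whole plate with fresh beads, including a high and a low serum from last week. Don't report yesterday's negatives or rescale them against the control beads, since the loss may not be proportional and the weak signals are gone. Your sera and undiluted conjugate should be fine.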